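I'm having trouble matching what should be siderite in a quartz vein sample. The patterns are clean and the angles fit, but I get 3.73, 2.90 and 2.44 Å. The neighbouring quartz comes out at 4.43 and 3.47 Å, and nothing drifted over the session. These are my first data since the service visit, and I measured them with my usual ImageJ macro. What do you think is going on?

Your scale is about 4% off, and the grain fits siderite well. Those quartz spacings should be 4.26 and 3.34 Å, so both are too large by a factor of about 1.039. Dividing your other values by that gives 3.59, 2.79 and 2.35 Å, matching siderite (012), (104) and (110). A uniform scale error also leaves the angles unchanged.

Most likely the service changed the effective camera length while your macro kept the old calibration. Alternatively, the pixel calibration stored in the image files may have been reset. To tell which, measure one quartz pattern in the acquisition software, and look at where the macro gets its scale. If the software is right, only the macro needs updating. If both are wrong, the stored calibration needs redoing too.

The other possibility is a consistent difference in setup, such as specimen height or diffraction focus, especially if you loaded an old alignment file. Next session, load the current alignment, set eucentric height, normalise the lenses and focus the pattern with parallel illumination. Then record a polycrystalline gold standard, whose first two rings are 2.355 and 2.039 Å, at each camera length you use. If the error disappears, it was the setup. If it stays, enter the new calibration and tell the facility manager, since other users will be affected. Check that the rings are round while you're there.

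You don't need to repeat these data. Multiply spacings taken at that camera length in that session by 0.962, and report quartz as the internal standard. A quick EDS spectrum is still worthwhile, since Mg and Mn substitution shifts siderite's spacings too little to measure reliably this way.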